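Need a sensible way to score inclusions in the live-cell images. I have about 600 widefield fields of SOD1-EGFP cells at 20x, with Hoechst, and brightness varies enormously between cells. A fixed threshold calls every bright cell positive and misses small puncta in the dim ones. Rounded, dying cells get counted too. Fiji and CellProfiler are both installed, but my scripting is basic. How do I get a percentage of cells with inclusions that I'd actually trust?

I'd use CellProfiler to score puncta relative to each cell's own diffuse GFP, which needs no scripting.

Correct the illumination and subtract background first. Find nuclei with IdentifyPrimaryObjects, then grow cells with IdentifySecondaryObjects, using propagation on log-transformed GFP to retain dim cells. Measure shape and untransformed intensity, then use FilterObjects to remove untransfected, saturated and dying cells. Define dying as both round (try form factor above 0.85) and having a small, bright nucleus. Record exclusions per condition, since inclusion-bearing cells may die preferentially.

Next, enhance speckles with EnhanceOrSuppressFeatures, setting the feature size just above your inclusion diameter. Detect candidates permissively, starting around 1 to 5 µm, and assign them to cells with RelateObjects. Measure them on the unenhanced image and use CalculateMath to divide each spot's mean intensity by its cell's median. Start with a cutoff of 1.5 to 2, and call cells with at least one passing spot positive.

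Tune on about 200 cells scored blind, including wild type or EGFP alone, then freeze the settings and check a fresh set. If agreement is below roughly 90% for either positives or negatives, train a classifier in CellProfiler Analyst.

Report positives as a percentage of live transfected cells per independent experiment. Also compare within matched brightness bins, because higher expression itself promotes aggregation.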